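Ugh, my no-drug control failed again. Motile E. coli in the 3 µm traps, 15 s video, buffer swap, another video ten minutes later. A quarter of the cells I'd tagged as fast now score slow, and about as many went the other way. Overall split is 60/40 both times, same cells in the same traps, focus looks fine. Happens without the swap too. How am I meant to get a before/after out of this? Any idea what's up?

Your control probably hasn't failed. In tight traps, a motile cell can alternate between vigorous motion and long slow spells, possibly because walls hinder flagellar bundling. A 15 s video catches a temporary state, so cells swap labels while the split stays 60/40. Tumbling, brief sticking and noise near your cutoff can also flip labels.

To check, film a few traps for ten minutes and plot intensity SD in sliding 5 s windows, divided by an empty trap's SD. Jitter around the cutoff suggests noise, while sustained shifts indicate real switching.

For the experiment, take three baseline and three post-swap videos, each 60 to 120 s, or longer if slow spells last that long. Keep the continuous score, calculate each cell's fraction of time spent slow, and count cells that stay slow separately. Then compare mean per-cell changes between drug and buffer across at least three cultures. If changes stay noisy, compare whole distributions. Avoid selecting only initially fast cells, since regression to the mean will mimic inhibition.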